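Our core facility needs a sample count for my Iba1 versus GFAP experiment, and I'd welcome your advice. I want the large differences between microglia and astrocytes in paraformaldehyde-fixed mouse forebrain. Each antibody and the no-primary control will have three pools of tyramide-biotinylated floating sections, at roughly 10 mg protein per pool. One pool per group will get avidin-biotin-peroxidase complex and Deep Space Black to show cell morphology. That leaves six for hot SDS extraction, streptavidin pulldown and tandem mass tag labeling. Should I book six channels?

The usual approach is to write off stained tissue on the assumption that avidin and chromogen spoil the pulldown, but here that would sacrifice a third of your replicates when they should still be usable. With your input and hot SDS extraction, expect relative abundances similar to those from unstained sections. Book nine channels.

Keep the staining at one pool per group, as planned. Sonicate all nine separately in 4% SDS with 1% sodium deoxycholate and 50 mM triethylammonium bicarbonate, and give them an hour at 99 °C. Adjust the cleared extracts to 10 mg/mL, then reduce and alkylate. After dilution to 2% SDS, bind about 9 mg to 340 µL streptavidin-sepharose for two hours at room temperature. Wash, trypsinize and allocate the tags randomly.

This agreement has had little testing, so look at the correlations within each group and confirm that the stained pool tracks its two unstained companions. Then carry the matching pools into your comparison of microglia and astrocytes as third replicates.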